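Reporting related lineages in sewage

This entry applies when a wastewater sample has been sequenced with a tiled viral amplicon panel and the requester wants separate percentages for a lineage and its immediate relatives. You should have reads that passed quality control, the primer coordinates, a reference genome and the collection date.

1. Obtain the full, lineage-labeled mutation-annotated tree covering that date. Circulating genomes carry extra mutations, sometimes a neighbor's, so single lineage barcodes can misallocate abundance.
2. Run WEPP with the tree, reads, primers and reference to select haplotypes and fit their proportions. Do this even when depth and bootstraps look excellent, because neither exposes reference mismatch.
3. Sum into nonoverlapping lineage groups last, including aliased descendants, so each haplotype counts once.
4. Pool groups spanned by indistinguishable haplotypes, because the reads cannot support that split.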